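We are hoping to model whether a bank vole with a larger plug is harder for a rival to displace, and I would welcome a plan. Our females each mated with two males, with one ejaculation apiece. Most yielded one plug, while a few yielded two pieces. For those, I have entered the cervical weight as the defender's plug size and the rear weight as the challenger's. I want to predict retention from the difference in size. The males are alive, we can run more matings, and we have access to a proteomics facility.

Replace your size estimates before fitting anything. The cervical piece can contain both males' material, with only part of the challenger's behind it. Every milligram misassigned shifts your size difference by two milligrams. Weighing also cannot reveal how much the defender lost, so your predictor partly reflects the outcome itself.

1. Preserve each piece's position and mass, and their total.
2. Wherever mixing is suspected or confirmed, set both males' plug masses to missing. Exclude those cases from individual mass analyses and report their number.
3. Keep those matings in the retention analysis, marking any outcome judged by appearance as unconfirmed.
4. Rest every male for at least a week, weigh his plug from a single mating, and calculate your size differences from these values. Seminal vesicle mass is an alternative once you have shown that it predicts single-male plug mass in your voles.

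Confirming retention requires labelled matings, because an intact plug, though usually the challenger's, may be fused.

5. For at least 40 days, feed one male of each pair a diet with half its lysine labelled with carbon-13. Give the other a matched unlabelled diet.
6. After the double mating, sample both ends of an intact plug, or both halves of every piece.
7. Digest with trypsin and run mass spectrometry. Select an abundant plug peptide that has one lysine and occurs in every sample.
8. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas and r is the heavy fraction in his own protein. Use single matings to confirm that r is about 0.5.
9. Check that other plug peptides agree.

Do not multiply a local share by total mass, since composition can vary along a plug. The evidence on mixing is too thin to supply a correction factor, but labelling will show where your defenders' material remains.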